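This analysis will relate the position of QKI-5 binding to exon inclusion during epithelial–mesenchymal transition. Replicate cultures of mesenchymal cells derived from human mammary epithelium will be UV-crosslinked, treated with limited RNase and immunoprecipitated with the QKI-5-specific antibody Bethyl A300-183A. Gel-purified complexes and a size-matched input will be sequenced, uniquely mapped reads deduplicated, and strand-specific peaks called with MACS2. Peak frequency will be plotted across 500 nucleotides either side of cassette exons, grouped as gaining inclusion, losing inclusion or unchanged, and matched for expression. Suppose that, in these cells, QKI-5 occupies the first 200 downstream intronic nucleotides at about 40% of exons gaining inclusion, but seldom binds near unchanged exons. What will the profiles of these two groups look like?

UV light covalently joins QKI-5 to RNA it directly contacts, and limited RNase trims that RNA to short fragments around the site. Immunoprecipitation and gel purification then select the complexes, so peaks locate binding to within roughly tens of nucleotides.

Some nonspecific RNA will survive, but it could only create a false difference by concentrating just downstream of one class of exon. Background largely follows abundance, which the size-matched input and expression matching account for, and random peak calls should not favour that position across replicates. Neither is likely to mimic or obscure occupancy at 40% of exons.

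Exons gaining inclusion should therefore show a clear rise in peak frequency over the first 200 downstream intronic nucleotides, falling towards background beyond. Up to about 40% will have a peak somewhere in that window, although the frequency at any single nucleotide will be lower because site positions vary and some sites go undetected. Unchanged exons should give a low, nearly flat profile. This contrast will be read as associating downstream QKI-5 binding with increased inclusion.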